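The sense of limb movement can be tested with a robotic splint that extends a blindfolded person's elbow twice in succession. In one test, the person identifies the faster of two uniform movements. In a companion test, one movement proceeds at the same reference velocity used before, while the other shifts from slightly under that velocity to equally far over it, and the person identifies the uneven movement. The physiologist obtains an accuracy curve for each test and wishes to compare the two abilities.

Express the uneven movement's threshold as (final velocity − reference)/reference, and compare it with (test velocity − reference)/reference at matched accuracy. Both then describe a difference between movements. This matters because the uneven movement can be recognised from its faster finish alone, which exceeds the reference by half the shift. Scoring the total shift makes an equally acute joint sense appear roughly 1.4 to 2 times poorer, depending on strategy, and normalising by initial velocity adds more distortion. Report the total only as a labelled secondary measure.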